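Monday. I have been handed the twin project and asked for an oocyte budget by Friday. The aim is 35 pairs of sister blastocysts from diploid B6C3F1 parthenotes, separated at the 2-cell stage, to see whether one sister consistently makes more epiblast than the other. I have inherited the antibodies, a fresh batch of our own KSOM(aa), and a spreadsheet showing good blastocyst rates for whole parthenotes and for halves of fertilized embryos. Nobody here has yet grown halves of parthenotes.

The spreadsheet lacks the one group I need. Split parthenotes can largely fail in KSOM(aa) while both listed groups do well, so borrowing either rate could leave me with hardly any pairs. Friday's request will have to be for a pilot.

First, I will order SAGE 1-Step as my starting medium and G-TL as a second single-step human IVF medium. I will include our KSOM(aa) too, since the failure is known from only one lab, with homemade medium and atmospheric oxygen, and its cause is unknown. Each medium gets about 25 split parthenotes from shared activations, plus intact parthenotes and, if available, split fertilized embryos.

Next, I will split within five hours of first cleavage. Each blastomere goes into 75 µL in a round-bottomed 96-well plate for 72 hours at 37°C under 6% CO₂ in air, with no oil or medium changes.

Then I will score pairs as giving two, one or no blastocysts. Early survival and healthy controls cannot approve a medium. If only the split parthenotes fail, I should change medium before doubting my hands.

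Only then can I budget 35/(a × s × q × r) oocytes. Here a is the fraction becoming diploid 2-cell embryos, s is pair survival, q is the fraction of pairs giving two blastocysts, and r is pair recovery through imaging. I will use the lower confidence bound for q. If that were 0.4, with a at 0.8, s at 0.95 and r at 0.8, I would need about 145.

Finally, I will count NANOG for epiblast, SOX17 for primitive endoderm and CDX2 for trophectoderm, and divide the higher sister's count by the lower. I expect about two for epiblast and near one for trophectoderm, so imbalance alone will not mean bad culture. Small counts inflate ratios, so I will compare them with random binomial partitioning and list zeros separately.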